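Yeast display is meant to put a folded receptor on a cell's surface for study. Including a short hydrophobic segment can spoil it, probably through aggregation, so that the trimmed receptor displays better than the complete one.

In gene enhancers, one factor's binding sites can keep a repressor from acting. The repressor seems unimportant until those sites are mutated and the gene falls silent. Both cases involve one part concealing another's capacity.

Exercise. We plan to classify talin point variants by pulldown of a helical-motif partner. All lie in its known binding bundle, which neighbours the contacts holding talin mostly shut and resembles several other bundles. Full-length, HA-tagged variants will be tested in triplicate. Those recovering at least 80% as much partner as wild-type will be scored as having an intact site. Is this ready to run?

Solution. The score treats the unaltered molecule as a ceiling, but damaging a part that conceals others can reveal extra activity. The known bundle matches the segment or the blocking sites, and its neighbours supply the concealed capacity. A ruined site could therefore pass as intact.

Revise the plan. A destabilised talin binding domain can give recovery above wild-type, probably because other sites become exposed and more than compensate. Test each variant in a short fragment containing just that bundle, beside the wild-type fragment and a non-binder. Keep the full-length triplicates, normalised to bait, but record increases separately and never take them as evidence of an intact site.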